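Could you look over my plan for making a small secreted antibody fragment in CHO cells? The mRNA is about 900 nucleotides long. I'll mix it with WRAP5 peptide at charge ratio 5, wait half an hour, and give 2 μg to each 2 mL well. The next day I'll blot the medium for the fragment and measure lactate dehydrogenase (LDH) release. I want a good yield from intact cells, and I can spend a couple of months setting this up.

Start with 1 μg per well, and check LDH there too. In HeLa cells, freshly mixed WRAP5 particles at your planned dose cause around 20% LDH release or more, and 20% is the toxicity cutoff. Fresh 1 μg is nontoxic in those cells. So are 2 μg particles kept mixed at 4 °C for 30 or 90 days, which still express. Whether CHO cells respond the same way needs testing.

If you want more yield, refrigerate two mixed batches for 30 days, saving unmixed mRNA at −80 °C and peptide at 4 °C. Then compare aged 2 μg with fresh 2 μg and fresh 1 μg from those stocks, on one plate and one blot. Include untreated and 0.1% Triton-lysed wells, and calculate percent toxicity as 100 × (treated − untreated) ÷ (lysed − untreated).

If fresh 2 μg is nontoxic, keep your original plan. Otherwise, adopt aged particles only if both batches are nontoxic and yield more fragment than fresh 1 μg. Failing that, use fresh 1 μg, provided its LDH release is below the cutoff.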